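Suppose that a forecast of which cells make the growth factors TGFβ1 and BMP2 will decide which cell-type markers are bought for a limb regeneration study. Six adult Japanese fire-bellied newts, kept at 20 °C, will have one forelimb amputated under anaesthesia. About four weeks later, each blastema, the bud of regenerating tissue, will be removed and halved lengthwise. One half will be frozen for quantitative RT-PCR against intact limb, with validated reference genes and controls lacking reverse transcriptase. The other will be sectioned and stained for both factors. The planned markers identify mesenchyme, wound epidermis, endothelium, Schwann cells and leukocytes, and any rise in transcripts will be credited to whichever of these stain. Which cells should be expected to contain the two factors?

Wound epidermis and mesenchyme are the obvious candidates, with macrophages a likely source of TGFβ1. But what else does a four-week blastema contain that intact limb has less of? Muscle and bone have given way to loose tissue with new, dilated, leaky vessels, where blood can collect. No perfusion is mentioned, so that blood goes into both halves.

Would it matter? In a mammal I would mostly think of platelets and leukocytes. Newt red cells, however, keep their nuclei, contain RNA and can make protein, and immature ones circulate. Adult newt erythrocytes can carry both TGFβ1 and BMP2, although results on this differ between labs. If their share of the extracted RNA tripled, a transcript confined to them would rise roughly threefold without any cell changing its expression. None of the five markers identifies them, so a stained cluster inside a capillary could be credited to endothelium, and escaped cells to mesenchyme.

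Could the rise instead come from the blastema simply being more cellular? Validated reference genes correct for RNA input, so I can dismiss that, although they cannot correct for which cells supplied it. What about genomic DNA from all those nuclei? It would amplify without reverse transcriptase, and the controls would reveal it.

Does staining then identify the maker? Not necessarily, because both factors are secreted and bind matrix, so a cell can hold protein made elsewhere. Haem also has peroxidase activity, and fixed red cells autofluoresce, so real staining in them could easily be confused with background. Finding the transcripts inside the cells would resolve both doubts.

I expect nucleated erythrocytes to be prominent among the cells containing both factors, alongside some epidermal and mesenchymal staining. I am fairly confident of their involvement, though less sure that they dominate, and the present panel risks crediting their contribution to their neighbours. I would add a haemoglobin marker that works in newt, and localize both transcripts by in situ hybridization on adjacent sections before assigning the rise to any cell type.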